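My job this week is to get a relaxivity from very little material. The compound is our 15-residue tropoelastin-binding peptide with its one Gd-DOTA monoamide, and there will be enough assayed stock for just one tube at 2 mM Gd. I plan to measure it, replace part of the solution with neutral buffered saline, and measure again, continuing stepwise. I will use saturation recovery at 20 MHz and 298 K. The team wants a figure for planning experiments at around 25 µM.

Reusing one tube saves peptide, but it does not make a single fit safe. This compound loses about half its r1 on dilution from 2 mM to 20 µM. A line through all my rates would be dominated by the early readings and give the team a figure up to twice too large. What changes as I dilute? I think the likeliest answer is that peptide clusters come apart and tumble faster.

I need to continue for two full decades, stopping at 0.2 mM, 0.025 mM and 0.02 mM, with three T1 readings at each step. Each step gets its own r1, found by subtracting the buffer's 1/T1 from the sample's and dividing by mM Gd, with times in seconds.

Transfer errors will accumulate just where the excess rate is smallest. I will weigh the transfers, measure several blanks, and put plain Gd-DOTA through the identical routine. Drift in both would send me back to my blank and dilutions, while a fall in the peptide alone would point to real behaviour.

I will hand over r1 as a table by concentration and recommend the 25 µM entry for their planning.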